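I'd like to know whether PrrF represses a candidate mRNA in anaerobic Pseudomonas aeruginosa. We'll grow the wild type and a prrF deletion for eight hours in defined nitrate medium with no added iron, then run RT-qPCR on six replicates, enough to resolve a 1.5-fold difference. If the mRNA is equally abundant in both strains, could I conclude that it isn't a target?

A negative result usually raises doubts about statistical power, but your replication covers any sizeable effect. My concern is that you switch the regulator on by removing something the cell needs to stay active. Such a treatment may never throw the switch, and deleting an uninduced regulator may change little. Your wild type could contain so little PrrF that it resembles the mutant, and you would discard a real target.

During nitrate respiration, iron omission can nearly abolish growth yet leave PrrF and pvdS close to baseline, probably because this metabolism needs so much iron. Weak growth and low iron content wouldn't rescue your conclusion. The Fe(II)-binding protein calprotectin can induce both strongly in replete medium while allowing growth.

Other labs' findings are mixed, so measure wild-type PrrF against a replete control first. If it's flat, give both strains 5 µM Fe(II) and 1 mM calcium, with 10 µM calprotectin or equal buffer. Interpret your candidate only once the wild type is both growing and inducing PrrF.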